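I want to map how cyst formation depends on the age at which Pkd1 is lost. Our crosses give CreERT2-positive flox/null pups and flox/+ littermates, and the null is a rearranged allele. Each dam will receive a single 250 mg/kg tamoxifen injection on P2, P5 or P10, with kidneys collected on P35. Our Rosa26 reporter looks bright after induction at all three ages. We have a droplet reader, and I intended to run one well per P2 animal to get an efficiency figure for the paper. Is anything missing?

You need a separate efficiency figure for each injection day. Measured Pkd1 deletion can be around a quarter of alleles with the earliest inductions, severalfold lower a few days later, and near 1% after the first week. Growth does not predict so steep a fall, and Rosa26 may not track Pkd1. These expectations rest on limited evidence, so check them in your colony.

1. Pilot P2, P5 and P10 at your intended dose. Use several litters for each, because litters can differ greatly.

2. Extract kidney DNA from Cre-positive flox/+ littermates, since the rearranged null can distort copy counts.

3. Run duplex droplet PCR at about 100 ng per 25 µL, with one amplicon between the loxP sites and one outside them. Calculate percent deletion as 200 × (1 − R/R0), where R is inside/outside and R0 is its wild-type value.

4. Measure the scatter in undeleted controls. A ratio standard deviation of 0.02-0.03 equals 4-6 percentage points of deletion, enough to swallow your P10 signal. Report values within that noise as upper bounds that assume no excised DNA remains.

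5. Confirm all three ages with a recombined-junction assay calibrated against standards of known deleted fraction. Excised DNA can linger as circles, making the ratio understate deletion, and that bias might differ among your groups.

6. Size the P10 junction assay for 1% or less. At 1%, 100 ng contains about 170 deleted copies among 17,000 originally floxed copies. Pool wells to reach at least 100 positives, for roughly 10% counting error.

7. Put P2 and uninduced samples on each plate.

If the P10 kidneys have fewer cysts, attribute that to developmental stage only once deletion is shown to be comparable. A lower P2 dose, piloted in the same way, may provide a matched group.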